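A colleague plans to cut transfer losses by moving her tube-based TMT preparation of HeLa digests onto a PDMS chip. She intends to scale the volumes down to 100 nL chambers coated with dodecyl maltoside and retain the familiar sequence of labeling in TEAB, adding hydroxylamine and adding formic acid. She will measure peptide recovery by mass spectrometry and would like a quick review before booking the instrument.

Replace the hydroxylamine with Tris. Copied into PDMS, her hydroxylamine and formic acid sequence creates bubbles and darkens channels, and bubbles can displace the very sample she hopes to save. After labeling, she should add 20 nL of 200 mM Tris to scavenge unreacted TMT, allowing an entire hour because chips can mix slowly. She can then acidify to 5% formic acid. The swap prevents both effects without any change to her TEAB. With that revision, she should go ahead and book the instrument.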